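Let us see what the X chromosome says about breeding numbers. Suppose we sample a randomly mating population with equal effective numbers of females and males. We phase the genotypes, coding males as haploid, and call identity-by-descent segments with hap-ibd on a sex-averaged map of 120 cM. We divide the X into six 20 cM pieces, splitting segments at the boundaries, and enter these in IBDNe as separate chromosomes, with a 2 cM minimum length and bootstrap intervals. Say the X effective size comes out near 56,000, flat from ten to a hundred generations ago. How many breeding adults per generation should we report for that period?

The conversion depends on what 56,000 measures. The X effective size is 9NfNm/(2Nf + 4Nm), which is three quarters of the total when the sexes are equal. Your map suits this calculation, since 120 cM is about two thirds of the female map, reflecting the time an X spends in females.

Cutting the chromosome could make ancestry look older by shortening segments. Above your threshold, segments average roughly 7 cM from ten generations ago and 2.5 cM from a hundred, so about a third and an eighth, respectively, would meet a boundary. That would matter if the fragments were treated as complete segments. However, IBDNe allows for truncation at chromosome ends, and you are declaring these boundaries as ends. Each piece is also ten times the minimum length. I would expect some lost information and rough intervals from only six bootstrap units, but little bias. An unsplit run would check the point estimate.

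The other thing to check is the number of haplotype pairs. If males were counted as diploid in the denominator, a sample with equal numbers of each sex would have its pairs, and hence its effective size, overstated by about (4/3)², or 1.8-fold. This is a bookkeeping check rather than evidence against your estimate: confirm that IBDNe's pair count reflects one X per male and two per female, setting npairs if necessary.

With that count correct, report 56,000/0.75, or about 75,000 effective breeding adults per generation, roughly 37,000 of each sex, for ten to a hundred generations ago. Multiply the bootstrap limits by 4/3 as well. Keep the word "effective", because the actual number of adults who bred could be larger if reproductive success was uneven.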